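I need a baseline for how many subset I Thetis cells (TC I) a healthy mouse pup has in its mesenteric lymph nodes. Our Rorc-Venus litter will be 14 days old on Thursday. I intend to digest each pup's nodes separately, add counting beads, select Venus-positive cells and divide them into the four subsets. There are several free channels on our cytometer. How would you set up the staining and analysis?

I would move Venus to the end of the TC I analysis. At this age, about 40–50% of mesenteric node TC I give no Venus signal, although their transcriptomes identify them as TC I. Selecting Venus first would leave your baseline short by nearly half. An RORγt-Cre fate map would not repair that, since it leaves most of those cells unlabelled.

1. Select live singlets, preferably with a CD45-positive gate, because the NCAM1 used below also occurs on neural and some stromal cells.
2. Remove anything positive for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C, along with Siglec-F-high cells.
3. Keep MHCII-high, NCAM1-positive cells. NCAM1 separates TC I from conventional dendritic cells.
4. Multiply the events in this gate by beads added and divide by beads acquired, then scale for any portion of the sample you did not stain.
5. Plot Venus within the gate.

Your Venus-first scheme can stay for TC II–IV, which are nearly all positive. For TC I, make step 4 your baseline and list the Venus-positive and Venus-negative fractions beside it.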